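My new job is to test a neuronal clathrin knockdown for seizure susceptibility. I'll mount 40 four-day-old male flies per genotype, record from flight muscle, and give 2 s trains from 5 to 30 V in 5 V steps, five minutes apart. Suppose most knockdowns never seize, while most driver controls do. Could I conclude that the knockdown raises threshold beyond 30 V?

Every subject would meet the decisive challenge with a history of milder ones. Living systems often respond less after such a history, so a negative result may belong to the schedule. I remember that a drug blocking compartment acidification can leave viral yield normal when present throughout, yet cut it sharply when newly added mid-cycle, possibly because cells compensate during long treatment.

My equivalent of the long treatment is the five trains preceding 30 V. If they dampen knockdowns more than controls, I'd overestimate the threshold and report resistance that my own assay had created.

So I couldn't conclude that. Subthreshold trains can apparently protect flies even across five-minute rests, and some genotypes more than others. Vesicle depletion is only an untested explanation.

I'll randomise each genotype between the full ladder and 20, 25 and 30 V, after checking that 20 V comfortably exceeds typical responders' thresholds. Giant fiber responses will identify failed preparations. Then I'll compare fractions seizing within each arm by Fisher's exact test. Resistance in both arms would support lower baseline susceptibility, while resistance only from the low start would point to stimulation history.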